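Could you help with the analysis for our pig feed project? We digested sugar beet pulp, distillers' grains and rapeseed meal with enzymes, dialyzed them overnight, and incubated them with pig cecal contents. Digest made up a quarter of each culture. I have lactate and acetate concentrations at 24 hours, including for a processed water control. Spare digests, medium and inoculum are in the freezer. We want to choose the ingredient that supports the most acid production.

Start with your freezer samples, because you need to know where each culture began. Feed acids may remain after dialysis, and subtracting the water control would count them as microbial products. Lactate could exceed the control even though it fell throughout incubation. Evidence for this persistence is limited and comes from food powders, so test your own materials.

1. Assay both acids in every digest, including the water preparation, and in the medium and inoculum.
2. Estimate each starting concentration as 0.25 times the digest concentration, plus the medium and inoculum concentrations multiplied by their respective volume fractions.
3. Subtract that estimate from the final concentration, then subtract the control's change, calculated likewise.
4. Compare ingredients on these net effects, giving the uncertainty and stating that the baselines were reconstructed.

If the stored digests are unusable, fresh preparations are a less reliable substitute. Without either, report final concentrations only, explain that production and carryover cannot be separated, and leave the ingredients unranked. Next time, sample each culture immediately after inoculating it.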